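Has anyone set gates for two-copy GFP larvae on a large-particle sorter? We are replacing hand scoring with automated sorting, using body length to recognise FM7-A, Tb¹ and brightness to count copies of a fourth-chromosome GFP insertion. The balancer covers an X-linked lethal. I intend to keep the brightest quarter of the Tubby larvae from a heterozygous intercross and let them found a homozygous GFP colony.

No gate can deliver that colony. This balancer is split by an X;4 translocation, which puts its rDNA and indispensable X tip on a fourth chromosome without GFP. Your breeding males must keep that chromosome, so they normally carry just one GFP copy. Their death without it also undermines your one-quarter cutoff, and bright survivors can bring the unmarked fourth straight back.

Swap to an intact X balancer with a distinguishable fluorescent label, then select GFP homozygotes. Calibrate brightness against known one-copy and two-copy larvae instead of an assumed Mendelian fraction.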